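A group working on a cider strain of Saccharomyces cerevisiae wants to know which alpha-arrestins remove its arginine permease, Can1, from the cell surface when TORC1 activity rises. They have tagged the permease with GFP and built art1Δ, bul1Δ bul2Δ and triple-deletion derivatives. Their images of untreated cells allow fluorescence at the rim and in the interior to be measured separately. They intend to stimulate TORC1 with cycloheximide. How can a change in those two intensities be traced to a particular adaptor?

Start with cells grown on ammonium as the sole nitrogen source, without arginine, lysine or histidine. The reason follows from how the signal arises.

Define R = mean membrane intensity / mean internal intensity. With synthesis stopped, R falls as permease moves inward. Schematically:

Net removal = Bul1/2 route + Art1 route + other routes − recycling.

A deletion preserves R only if the remaining inward routes are small. Arginine transport opens the Art1 route, and lysine and histidine may too, so omitting them minimises that term. Proline seems attractive because TORC1 starts low, but there cycloheximide internalises Can1 even without Art1, Bul1 and Bul2. The third term then masks the deletions, although its mechanism is unknown and the evidence is limited. On ammonium that term is small, and cycloheximide still raises TORC1 activity.

Therefore, apply 50 µg/mL cycloheximide for three hours and calculate R(treated)/R(untreated). Expect values near one without Bul1/2, and lower values in wild-type and art1Δ cells. For proline cultures, stimulate with ammonium instead, deleting YPT6 to suppress recycling.

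These expectations come from Σ1278b, so pilot both nitrogen sources with the cider mutants and report each separately.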